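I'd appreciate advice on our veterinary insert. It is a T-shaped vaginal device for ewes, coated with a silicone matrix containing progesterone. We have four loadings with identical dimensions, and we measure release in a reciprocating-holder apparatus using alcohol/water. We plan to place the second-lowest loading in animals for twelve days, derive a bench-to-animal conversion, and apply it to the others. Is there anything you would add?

Put all four loadings into animals and extract every insert afterwards. Like a vaginal ring, your device releases a poorly soluble steroid into very little fluid. Once that fluid saturates, stronger inserts can deliver almost the same dose while your apparatus still ranks them neatly. Your single conversion would then exaggerate the upper doses.

Beforehand, repeat the bench run in aqueous medium. If the profiles merge, plan provisionally for a plateau, and let the drug lost from worn inserts settle whether it occurs in ewes.

For the conversion, fit each alcohol/water profile to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where the burst P0 and pools A and B total the loading. Change only the rates, dividing each by (1 + γ), until twelve-day release equals initial content minus mean residual. Give each loading its own γ, and expect it to grow across any plateau. Interpolate between these values when modelling blood levels.

This reasoning comes from limited human ring data, so establish your own threshold and check predictions against a loading left out of the fit.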